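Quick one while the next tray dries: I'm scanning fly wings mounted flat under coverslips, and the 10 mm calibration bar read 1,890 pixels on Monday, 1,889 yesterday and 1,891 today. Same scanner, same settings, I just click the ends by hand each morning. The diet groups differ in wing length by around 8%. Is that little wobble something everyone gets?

Yes, that's normal. Clicking the ends by hand easily moves a reading by a pixel or two. Your whole range is two pixels in 1,890, or about 0.1%, roughly 75 times smaller than the difference between diets. The readings also match what a 4,800 dpi scan should give.

Use 189 pixels per millimetre throughout and carry on with the next tray.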